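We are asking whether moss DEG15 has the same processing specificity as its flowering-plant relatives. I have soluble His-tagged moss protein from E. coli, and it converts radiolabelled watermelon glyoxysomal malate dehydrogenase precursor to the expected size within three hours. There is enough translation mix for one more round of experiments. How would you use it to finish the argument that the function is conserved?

Spend it on thiolase and glyoxysomal citrate synthase precursors. Your watermelon substrate can be trimmed to the right length by an unrelated enzyme, or by DEG15 working as an ordinary protease, so its cleavage does not yet argue for conservation.

Purify the moss protein on the day. For each precursor, mix 10 µL with 10 µL of enzyme and incubate at 30°C, sampling after three hours and the next morning. Set up one version with 2 mM calcium and calmodulin and another with 2.5 mM EDTA/EGTA. You need clean mature-sized products from both precursors, judged against markers and absent from buffer and catalytic-mutant controls. Include plant-derived dimer if possible, because these conditions still need validating and may not transfer to moss.

If only malate dehydrogenase is cut, fail the preparation, but do not conclude that moss lacks the function. Flowering-plant DEG15 made in bacteria can behave that way too, even with calcium and calmodulin. Put the peroxisome-targeted moss protein into a deg15 knockout plant, confirm that it accumulates, and blot for restored thiolase maturation.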